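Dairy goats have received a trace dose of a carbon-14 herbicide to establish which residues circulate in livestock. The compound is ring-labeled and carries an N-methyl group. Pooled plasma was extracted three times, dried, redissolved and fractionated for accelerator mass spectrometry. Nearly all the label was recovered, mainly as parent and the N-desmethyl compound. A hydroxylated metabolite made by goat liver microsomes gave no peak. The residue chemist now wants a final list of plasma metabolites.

Start from what each peak contains. Suppose plasma holds an amount H of hydroxylated metabolite and D of desmethyl compound. If the hydroxyl sits on the N-methyl group, a fraction f may lose formaldehyde during workup. The peaks then contain (1 − f)H and D + fH. Their sum is H + D for every f, so recovery stays high even when the first peak vanishes.

Reanalyzing that extract leaves the loss in place. The chemist needs a preparation with a smaller f, which means thawing untouched aliquots, precipitating protein once in the cold and skipping evaporation. These should run promptly by high-resolution LC-MS beside the full extract. Search at parent plus 15.995 Da and minus 14.016 Da, confirm by retention and fragmentation, and compare metabolite-to-parent ratios.

A metabolite found only in fresh plasma is circulating but unquantified, and the desmethyl peak may represent both compounds. Experience of this loss rests on one drug, so test conversion by taking blank goat plasma spiked with microsomal incubate through both preparations.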